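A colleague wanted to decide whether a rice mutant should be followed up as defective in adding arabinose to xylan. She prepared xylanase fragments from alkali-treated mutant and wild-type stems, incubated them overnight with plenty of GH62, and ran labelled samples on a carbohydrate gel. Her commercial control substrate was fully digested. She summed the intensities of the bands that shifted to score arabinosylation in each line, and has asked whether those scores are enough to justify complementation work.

Most of us would start by equating shifted bands with arabinose, but that score confuses amount with spacing. GH62 can miss an arabinose whose neighbouring xylose carries arabinose or glucuronic acid, despite an exhaustive digest. A mutant with more tightly grouped side chains could thus look deficient. Her control shows only that the enzyme was active.

She should annotate candidate structures for linkage, caps and neighbours, then run undigested, GH62 and GH51 lanes for both genotypes, with an isolated-arabinose control. Bands responding to both enzymes probably carry isolated arabinose. Those responding only to GH51 probably carry crowded arabinose and belong in her score. Bands responding to neither may have none, or may be capped. A suitable GH3 xylosidase can reveal xylose caps, unless crowding blocks it too.

Complementation should wait until debranched products match linear standards and tandem mass spectrometry or NMR confirms the assignments. Since the effect is thinly documented and not seen consistently elsewhere, she should also try both enzymes on known adjacent substitutions.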